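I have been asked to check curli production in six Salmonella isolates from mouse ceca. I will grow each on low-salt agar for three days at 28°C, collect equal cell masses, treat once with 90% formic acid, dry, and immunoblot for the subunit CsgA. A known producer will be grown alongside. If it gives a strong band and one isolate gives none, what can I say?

I would be reading absence from an assay in which a chemical must first reach its target, and a sheltered target gives the same blank as a missing one. Curli in gut tissue behaves that way: it can remain in the well after one treatment, possibly protected by debris, and calls for three rounds of acid, freezing and lyophilization.

But that difficulty requires tissue in the tube. The cecum is only where these isolates came from. What I am harvesting is growth from agar, for which one round usually suffices, and my positive control is the same kind of material.

I could therefore say that the isolate makes no detectable curli under these growth conditions. I will keep the single treatment, dissolve the dried residue in sample buffer, and score the bands as usual.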